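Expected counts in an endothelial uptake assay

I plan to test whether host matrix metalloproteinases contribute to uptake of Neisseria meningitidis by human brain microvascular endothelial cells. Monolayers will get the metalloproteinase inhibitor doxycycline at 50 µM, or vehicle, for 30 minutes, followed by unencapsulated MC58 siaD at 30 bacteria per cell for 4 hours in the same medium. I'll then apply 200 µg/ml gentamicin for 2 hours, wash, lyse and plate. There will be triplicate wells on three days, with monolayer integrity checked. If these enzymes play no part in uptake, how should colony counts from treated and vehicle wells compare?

Equal counts would be expected only if doxycycline acted solely on the host enzymes, but it is also an antibiotic to which meningococci are susceptible. The dose decides whether that matters. At 50 µM it is roughly 22–25 µg/ml, whereas growth is typically inhibited at around 1 µg/ml or less. Even allowing for some binding to serum proteins, you are well above an inhibitory concentration.

The drug stays in the medium throughout the 4-hour infection. Bacteria in vehicle wells can double several times, while those in treated wells will stop growing and making protein, and some may lose viability. Doxycycline also enters mammalian cells, so internalised bacteria are exposed too. Washing before plating cannot undo that difference, and an intact monolayer says nothing about bacterial fitness. Because only the treated wells are affected, the bias will recur on all three days and look just like blocked uptake.

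To test the enzymes, use a non-antibiotic inhibitor such as GM6001 with its inactive analogue, or knock down candidate metalloproteinases. Confirm that bacterial growth in the assay medium is unaffected, and measure total cell-associated bacteria alongside gentamicin survivors.

As designed, the doxycycline wells should give far fewer colonies than the vehicle wells, plausibly by tenfold or more as a rough estimate, even if metalloproteinases play no part in uptake.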